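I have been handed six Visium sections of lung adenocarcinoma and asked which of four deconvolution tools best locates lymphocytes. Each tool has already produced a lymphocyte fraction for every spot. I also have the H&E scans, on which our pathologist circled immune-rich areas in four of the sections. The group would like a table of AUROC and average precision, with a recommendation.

Scoring needs negatives, and all I have is tissue that nobody circled. A pathologist can pass over an entire dense infiltrate, and a tool that finds it would lose points. With half the true positives circled, even a perfect detector gets an average precision near 0.5.

So I will check the labels first, including the two blank sections. On each section, I will take uncircled spots predicted above the upper quartile plus 1.5 interquartile ranges, pooling across all four tools. I will add equally many random other spots and some circled ones. A second pathologist will grade shuffled, spot-sized crops from 1 to 3 for infiltration, without seeing groups or predictions.

If candidates exceed random spots in a one-sided rank-sum test and resemble circled ones, that points to omissions. If they resemble random spots, the tools are probably wrong.

Counting grade 3 as positive, which I am fixing now, I will score with the original labels, with reviewed spots corrected, and with disputed spots dropped. If the order changes, I cannot name a winner.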